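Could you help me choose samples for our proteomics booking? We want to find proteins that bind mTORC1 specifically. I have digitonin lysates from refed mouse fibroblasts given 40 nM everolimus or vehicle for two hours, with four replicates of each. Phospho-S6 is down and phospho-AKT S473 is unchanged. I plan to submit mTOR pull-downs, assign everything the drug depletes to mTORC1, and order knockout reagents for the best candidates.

Add Raptor and Rictor pull-downs before choosing knockouts. Under your conditions, expect everolimus to deplete Rictor from mTOR precipitates too, so your candidates could include mTORC2 partners. Steady phospho-AKT reports signaling and cannot tell you which associations survive extraction.

First, calculate Rictor per precipitated mTOR in each sample and divide drug by matched vehicle. Values consistently below 1 confirm that depletion is not specific to mTORC1. Then assign candidates using vehicle lysates, favoring those enriched with Raptor over both Rictor and control IgG. Until then, call depleted proteins everolimus-sensitive associations.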